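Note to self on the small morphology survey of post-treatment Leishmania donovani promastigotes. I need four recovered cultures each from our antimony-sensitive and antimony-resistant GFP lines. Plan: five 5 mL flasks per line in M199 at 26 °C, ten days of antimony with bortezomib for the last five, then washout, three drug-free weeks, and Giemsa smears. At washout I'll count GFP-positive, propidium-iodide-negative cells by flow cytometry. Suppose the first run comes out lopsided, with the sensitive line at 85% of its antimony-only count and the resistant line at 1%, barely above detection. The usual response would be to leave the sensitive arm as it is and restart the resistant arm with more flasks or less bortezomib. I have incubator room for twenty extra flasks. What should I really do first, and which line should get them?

The survey needs four cultures per line that regrow, and the two percentages do not measure that. Each also has its own denominator. Antimony alone should leave far fewer sensitive cells than resistant ones, and if the difference were 85-fold, 85% and 1% would represent identical numbers. Nothing stated fixes that difference, so the sensitive arm may be much less comfortable than it looks.

Being barely detectable does not make the resistant arm a failure either. Assuming a detection limit of 100 cells per mL, a flask holds about 500 positive cells. Reaching five million, ample for smears, takes about 13 doublings, or 13 days at a conservative 24 hours each. Even five competent cells would need only about 20 doublings. Three weeks can therefore absorb a very large kill, although a long lag or losses during washing would narrow the margin.

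That calculation leaves out whether the counted cells can divide. GFP can persist, and membranes can exclude propidium iodide, in parasites that will never grow again. After ten days of a drug to which they are sensitive, the cells behind the 85% could be largely of that kind, while the resistant survivors could be competent. The reverse is also possible, and near the detection limit some events may be background. The counts cannot say which line will fall short.

An immediate resistant restart would thus commit space on weak evidence. Lowering bortezomib for that line alone would also confound the morphology comparison with dose. Waiting for evidence of growth costs little material and only a modest delay.

The first step is to carry all ten flasks into drug-free recovery as planned, giving neither line the extras yet. Check each flask twice weekly for motile cells and rising absolute counts. At about two weeks, start extra flasks at unchanged doses for whichever line has fewer than four expanding cultures, splitting them if both do, while the originals finish their three weeks. Confidence is high that the percentages cannot justify the allocation, but which line will need help remains open.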